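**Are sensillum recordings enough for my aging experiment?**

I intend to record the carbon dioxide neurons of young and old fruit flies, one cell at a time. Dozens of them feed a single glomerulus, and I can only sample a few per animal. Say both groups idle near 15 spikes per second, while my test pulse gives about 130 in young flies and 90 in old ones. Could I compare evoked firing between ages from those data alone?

Spike counts like yours come from spontaneous activity plus whatever the stimulus adds. When that addition is tiny, even averaged recordings can miss a response that shows up in calcium images of the converging terminals. That matters if your argument requires the neurons to be silent. Your old flies would still be firing at six times their resting rate, which an electrode measures well. Go ahead with your recordings: subtract each cell's baseline, average within flies, and report the age difference with its confidence interval.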